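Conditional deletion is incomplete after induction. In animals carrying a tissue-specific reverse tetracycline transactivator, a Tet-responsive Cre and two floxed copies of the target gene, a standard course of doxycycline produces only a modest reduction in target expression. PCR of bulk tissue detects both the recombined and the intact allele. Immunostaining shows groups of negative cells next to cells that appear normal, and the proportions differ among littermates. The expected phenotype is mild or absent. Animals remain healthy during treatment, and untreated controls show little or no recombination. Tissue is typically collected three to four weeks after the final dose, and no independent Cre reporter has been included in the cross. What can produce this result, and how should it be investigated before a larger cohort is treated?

The likeliest cause is mosaic Cre induction. Negative patches beside normal cells, varying among littermates, suggest variegated expression or silencing of the rtTA or Tet-responsive Cre transgene. Insufficient doxycycline is next, especially with drinking water, where intake varies. Third, deleted cells may be outcompeted or replaced from untargeted progenitors during the weeks before collection. Finally, the floxed allele may recombine inefficiently. Bulk PCR cannot separate these, because cells outside the targeted lineage always contribute an intact band.

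Start by co-staining existing sections for the target and a lineage marker, to confirm that the positive cells should have deleted. Then run a pilot with three or four animals per group, comparing the standard course with a stronger one, such as 2 g/kg chow for two to four weeks if the standard is 625 mg/kg. Collect tissue on the last day of treatment and four weeks later. Stain the early samples for Cre, which disappears after withdrawal, detect rtTA by in situ hybridization, and quantify the intact allele in sorted cells by qPCR or digital PCR.

Patchy rtTA calls for a different driver. Uniform rtTA with patchy Cre at both doses suggests responder silencing, so use another Tet-responsive Cre line or breed from the best-deleting families. Silencing can arise while the Tet promoter sits idle during development, but early embryonic doxycycline is unlikely to suit this cross, since it does nothing before rtTA is expressed and would trigger premature deletion afterward. If the stronger course works, adopt it. Good early deletion that later declines indicates replacement, so analyze sooner or maintain doxycycline. Uniform Cre with a persistent intact allele points to a resistant locus, where longer treatment and a flox/null design help, since only one recombination event is then needed.

Cross in a reporter such as Ai14 to map Cre activity, but still verify target loss, because it recombines more readily than many alleles. Include doxycycline-treated controls carrying both transgenes without floxed alleles. If deletion remains mosaic, switch to a tissue-specific CreER or viral Cre, or compare negative cells with their intact neighbors. Until deletion is efficient, the mild phenotype does not show that the gene is dispensable.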